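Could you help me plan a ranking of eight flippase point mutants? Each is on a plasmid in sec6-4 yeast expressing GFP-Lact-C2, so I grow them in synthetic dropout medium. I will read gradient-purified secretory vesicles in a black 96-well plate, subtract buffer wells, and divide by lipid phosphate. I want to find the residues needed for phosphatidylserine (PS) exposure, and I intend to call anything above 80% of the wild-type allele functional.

Your cutoff could pass an allele that has lost over half its exposed PS. Buffer wells miss the probe signal that vesicles carry regardless of PS, which in synthetic medium may approach two-thirds of wild type. At that level, a reading of 80% means about 40% exposure. Evidence for that size is limited, so establish your own baseline.

1. Grow sec6-4 cho1Δ cells with the probe and an empty vector in every batch. Use identical dropout medium, with 1 mM ethanolamine, for all strains.

2. Purify these PS-free vesicles alongside the others, confirming a shift-dependent lipid peak containing Pma1.

3. Put wild-type and PS-free vesicles on every plate, and read everything at one gain.

4. Using fluorescence per phosphate, score each allele as (allele − PS-free) / (wild type − PS-free).

5. Repeat with independent preparations, and test each allele against both controls. Subtraction magnifies uncertainty, so avoid ranking close scores, and rank nothing if the controls overlap.

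Treat the scores as estimates, since they assume a shared background and a linear response.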